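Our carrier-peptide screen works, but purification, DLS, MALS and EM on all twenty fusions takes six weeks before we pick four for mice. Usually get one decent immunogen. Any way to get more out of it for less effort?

I'd cut most of the characterization and put more candidates into mice. An antigen fused to a short self-assembling peptide can look monomeric by DLS and MALS yet be much more immunogenic than unfused antigen, possibly through weak oligomers forming in tissue. Unless you need a defined particle or assembly-dependent epitopes, requiring particles may discard good immunogens.

1. Express all twenty in parallel at small scale, and drop those with poor soluble yield or clipping.
2. Batch purify the rest in plates or spin columns, then run either DLS or analytical SEC. Reject gross aggregation, but keep monomers. If you have a receptor or antibody to the native epitope, add a binding ELISA. Stronger binding or slower dissociation than unfused antigen hints at avidity, but is only a tiebreaker.
3. Take eight to ten forward, favoring different peptides and insertion sites and including apparent monomers. Around 100 to 150 micrograms of each covers three or four mice at 5 to 10 micrograms on days 0 and 21. Check endotoxin, use one adjuvant throughout, and include dose-matched unfused antigen.
4. Rank day 35 sera on the native target or in a functional assay, since titers against the fusion can mislead. Check whether size tracked the response.
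5. Run MALS and EM on retained aliquots of the winners.

That should get you to injections in two to three weeks. If mouse numbers are fixed and the fusions carry nonoverlapping epitopes, immunize with pools of two or three and separate the responses by ELISA, accepting that a dominant epitope can mask others. For simple linear epitopes, purchased KLH conjugates avoid purification altogether.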